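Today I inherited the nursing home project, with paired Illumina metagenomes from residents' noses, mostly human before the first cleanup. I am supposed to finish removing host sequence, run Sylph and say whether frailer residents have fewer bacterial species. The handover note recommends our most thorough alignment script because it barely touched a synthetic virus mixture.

That mixture cannot tell me whether scarce bacteria stay detectable. Very-sensitive-local, unpaired Bowtie2 could cost me two-thirds of my species despite earlier cleaning, with composition hardly shifting. The evidence is limited, so I need my own number.

I'll make default end-to-end and unpaired `--very-sensitive-local` versions against T2T-CHM13, keeping pairs only when both mates pass. After identical profiling, I'll take 1 − (sensitive count / default count) for each resident. I can't assume either count is true, so I'll test frailty under both and show both answers.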